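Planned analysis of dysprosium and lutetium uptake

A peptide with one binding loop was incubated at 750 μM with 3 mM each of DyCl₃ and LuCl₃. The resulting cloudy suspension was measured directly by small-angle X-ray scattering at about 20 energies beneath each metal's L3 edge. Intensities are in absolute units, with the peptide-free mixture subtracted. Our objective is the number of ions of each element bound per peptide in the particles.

The primary outcome will be x in a peptide·Lnₓ phase, fitted alongside a separate LnCl₃ phase and water. With eight ions supplied per peptide, particles may gather salt beyond what the background accounts for. Treating them as one uniform complex would label this salt as bound, potentially multiplying the answer by about ten.

At each edge, intensities will be decomposed as I_S + 2f′I_C + (f′² + f″²)I_R. These terms will be fitted together to Δρ²P, Δρ·n_Ln·P and n_Ln²P, with P representing lognormal spheres of unit contrast. Composition enters through:

nᵢ = φᵢdᵢN_A/Mᵢ

Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³)

n_Ln = xn₁ + n₂

Subscripts 1 and 2 denote complex and salt, and φ, d, M and Z denote volume fraction, density, formula mass and electron count. Only the resonant element counts toward n_Ln.

The division between phases is not unique, so we will refit at fixed x values and report chi-squared and sensitivity to physical bounds. Bound metal must not exceed metal added. As validation of this model is limited, ICP-OES and ultraviolet absorbance on washed pellets will check both ratios and replace any that are weakly constrained.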